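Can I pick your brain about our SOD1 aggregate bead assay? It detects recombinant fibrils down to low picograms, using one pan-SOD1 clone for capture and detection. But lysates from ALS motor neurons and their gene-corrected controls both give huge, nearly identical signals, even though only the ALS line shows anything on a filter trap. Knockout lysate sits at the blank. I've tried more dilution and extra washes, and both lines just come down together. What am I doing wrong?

Your assay is most likely detecting normal SOD1 dimers. Using one clone on both sides only excludes monomers, and native SOD1 offers two copies of the epitope. It's abundant in both lines, so it swamps any aggregate signal and dilutes out equally. The blank knockout confirms that the signal depends on SOD1, so more washing won't help.

The quickest check is to titrate native, metallated SOD1 alongside your fibrils. Also spin both lysates at 100,000 g for an hour and assay the supernatants and washed pellets. A strong response to native protein, with most lysate signal staying in the supernatant, would settle it.

The best fix is to capture with an antibody against misfolded SOD1, such as B8H10 or C4F6, and keep your pan clone for detection. Put the selective antibody on the beads so that native dimer can't fill the capture sites, and check that it recognises your mutation. That pairing also measures soluble misfolded protein, so use the selective clone on both sides if you need multimers, and confirm their size by size exclusion.

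If you'd rather keep your current antibody, assay the pellet. Lyse in 1% NP-40 with protease inhibitors, clear debris gently, ultracentrifuge, wash twice and resuspend by brief sonication in assay buffer. Even slight dimer carryover matters at your sensitivity, so assay the last wash too. Avoid a hard clearing spin, which could discard the material your filter trap sees.

For the next run, include fibrils spiked into corrected lysate before processing. You want unspiked control near the blank, good spike recovery and the ALS line clearly higher. If the spike recovers but the ALS signal disappears, the epitope may be buried in cellular aggregates. In that case, denature the washed pellet and measure its SOD1 by western.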